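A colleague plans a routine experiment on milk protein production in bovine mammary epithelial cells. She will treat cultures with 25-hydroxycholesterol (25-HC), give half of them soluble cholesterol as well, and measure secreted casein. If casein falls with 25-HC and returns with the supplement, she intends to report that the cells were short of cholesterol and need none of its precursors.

Her conclusion requires cholesterol synthesis to stay repressed during rescue. In activated human CD4+ T cells, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts, lifting the block itself. For mammary cells, she should assume neither outcome. She should split each preparation into vehicle, 25-HC, cholesterol and both, and measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, relative to vehicle. Recovered transcripts would call for testing carrier alone and cholesterol rescue of a statin block. I recommend reporting likely bypass only if casein returns while these transcripts stay low.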